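If a drug leaves cells slowly, you might decide that they have little transporter. But with the transporter OCT1, simply supplying a second substrate outside can slow the exit. The protein is still there, and the added compound possibly gathers inside and occupies the face that the drug must reach.

Now take a chemist whose guanidine coupling gives a poor yield. Her amine is perfectly capable of reacting. However, her base, tetramethylpiperidine, attacks the same intermediate and turns it into side products. In each example, something competent looks defective in the company of a rival.

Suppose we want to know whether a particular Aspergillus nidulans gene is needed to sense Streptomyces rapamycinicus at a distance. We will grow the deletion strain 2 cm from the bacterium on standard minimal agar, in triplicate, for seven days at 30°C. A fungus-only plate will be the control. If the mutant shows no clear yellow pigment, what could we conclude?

Notice that we are judging ability while allowing any number of claimants on a limited resource. As claimants accumulate, each gets less and seems less able. Our inducer stands where the intermediate stood, and the rivals are neighbouring hyphae. Even normal A. nidulans barely colours when grown densely on this medium, possibly because each cell gets too little. So we could conclude almost nothing, and might credit an irrelevant gene with sensing.

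The chemist can swap her base, but our rivals are the very cells we are testing, so we must grow fewer. Leave carbon and nitrogen out of the bulk agar. Give the fungus a 15 mm plug of minimal agar, and the bacterium its own plug of M79 medium. Run the parent strain alongside, and check that both spread equally thinly. Only if the parent yellows before contact and the mutant doesn't should you implicate the gene in the response.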